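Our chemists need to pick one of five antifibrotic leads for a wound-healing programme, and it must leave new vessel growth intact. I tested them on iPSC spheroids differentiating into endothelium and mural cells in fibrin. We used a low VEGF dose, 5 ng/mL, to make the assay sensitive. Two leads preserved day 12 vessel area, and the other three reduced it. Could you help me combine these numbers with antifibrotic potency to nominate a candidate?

Hold the nomination until you have vascular results under two conditions. Low VEGF is not necessarily a sensitive setting here, because these cultures can build about as much network with none. What VEGF and FGF2 chiefly alter is the route, promoting outward sprouts over assembly within the spheroid. Your two apparently harmless leads could still abolish vessels in another medium.

1. Confirm that your line makes networks in basal medium and sprouts more by day 6 with 50 ng/mL VEGF and 20 ng/mL FGF2.
2. Run dilutions of all five leads in both media on shared plates, from day 2 to day 12.
3. Compare area, branching and morphology with vehicle in the corresponding medium. Count endothelial sheets or rounded cells as disruption even if fluorescence persists.
4. Repeat across independent differentiations, and find each lead's highest concentration that spares vessels in both media.
5. Divide that concentration by its antifibrotic EC50, and favour the largest margin.

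Treat this as a ranking aid. The assay has limited validation, so confirm vessel sparing in your wound model.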